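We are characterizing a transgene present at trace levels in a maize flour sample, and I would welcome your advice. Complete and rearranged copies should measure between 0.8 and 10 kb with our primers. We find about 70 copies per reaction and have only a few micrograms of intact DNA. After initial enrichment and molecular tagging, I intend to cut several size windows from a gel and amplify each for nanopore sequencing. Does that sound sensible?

Cutting size windows is the standard precaution, but it sacrifices rare templates to prevent a takeover that may never happen. Multiplying assumed per-cycle advantages greatly overstates that danger when amplification proceeds in short, cleaned stages.

Give the unfractionated tagged DNA ten long-range cycles, purify with 1.0× beads, and transfer 10 µl of a 30 µl eluate into new mix. Complete four such rounds, and expect bands throughout your range. Experience comes from human DNA, so pilot the maize alongside limiting-dilution PCR. Return to gel cutting only if long copies drop out.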